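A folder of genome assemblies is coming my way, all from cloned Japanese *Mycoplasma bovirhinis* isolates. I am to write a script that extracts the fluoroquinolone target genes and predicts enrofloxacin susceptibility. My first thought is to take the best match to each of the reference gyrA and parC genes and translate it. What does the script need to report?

Keeping only the best parC match would discard parC′, the divergent homolog that most Japanese isolates carry. I would lose about half of the double mutants, because their Ser80 change is confined to that gene. They have high enrofloxacin MICs even though ordinary ParC is wild type.

So I need three queries, with the parC′ query taken from HAZ2616, and a separate output column for each locus. After aligning the proteins to *E. coli* numbering, I will flag low susceptibility with this rule: GyrA Ser83 changed AND (ParC Ser80 changed OR ParC′ Ser80 changed).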